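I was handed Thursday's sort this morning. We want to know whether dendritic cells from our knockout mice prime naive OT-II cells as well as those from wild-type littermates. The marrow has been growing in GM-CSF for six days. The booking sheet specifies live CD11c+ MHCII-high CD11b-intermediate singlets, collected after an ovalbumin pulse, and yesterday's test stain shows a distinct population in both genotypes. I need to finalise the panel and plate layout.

My first thought is whether this gate holds a mixture that would distort priming per cell. That happens in FLT3L marrow cultures, where CD115+ CX3CR1+ precursors can make up around half of the MHCII-high cDC2 gate, capturing plenty of antigen while stimulating T cells weakly. With those cultures I would collect the double-negative cells and use CD83 to separate them by maturity.

These plates were grown in GM-CSF, however, and there the MHCII-high CD11b-intermediate gate already contains almost exclusively mature DCs. I have no reason to add a precursor exclusion, so the booked panel stands.

I will give both genotypes the same ovalbumin pulse, wash them, and sort with identical gates. After checking purity and counting viable cells, I will plate a dilution series of DCs against 25,000 dye-labelled naive OT-II cells per well. Unpulsed DCs and T cells alone will be my negative controls. I will read proliferation after three days and compare the curves, treating each donor mouse as a replicate. I can confirm the booking today.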